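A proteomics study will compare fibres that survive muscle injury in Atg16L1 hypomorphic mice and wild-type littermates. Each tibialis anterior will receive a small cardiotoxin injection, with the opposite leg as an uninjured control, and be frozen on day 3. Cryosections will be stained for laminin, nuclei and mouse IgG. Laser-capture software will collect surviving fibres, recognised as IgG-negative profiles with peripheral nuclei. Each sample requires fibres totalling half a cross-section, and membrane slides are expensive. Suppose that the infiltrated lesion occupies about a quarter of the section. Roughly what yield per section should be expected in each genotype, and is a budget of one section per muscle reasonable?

Subtracting a quarter for the lesion leaves 75% of the section, comfortably above the 50% required. But the software does not collect everything outside the infiltrate. It collects profiles that have peripheral nuclei and have excluded IgG, so the arithmetic holds only if nearly all fibres outside the lesion pass both tests.

Peripheral nuclei should cost little, since spared fibres generally retain them on day 3. What does IgG record, though? It shows that the membrane let serum protein in at some point before freezing. Necrotic fibres do that, but so can living fibres that were wounded and resealed slowly.

In wild-type muscle, fibres receiving a marginal dose of cardiotoxin should mostly reseal promptly, keeping staining close to the lesion. Allowing for connective tissue and cutting losses, perhaps 60 to 70% of the section would be collectable.

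Can that figure be carried over to the hypomorphs? Atg16L1 supports autophagy and contributes to plasma membrane maintenance and repair. With less of it, mildly exposed fibres may admit IgG well beyond the infiltrate while remaining alive. The selection marker could therefore depend on the very genotype being compared. If just a third of the remaining area turned positive, yield would fall to 50% before any cutting losses. That is a plausible risk, though its size cannot be calculated from the lesion area.

The opposite legs will not settle it, because a membrane can be tight at rest and still fail under challenge. Extra sections would restore the amount of material, but the mutant sample would then represent only its least leaky survivors.

Expect roughly two thirds of a section from injured wild types and an unknown, possibly much smaller, yield from hypomorphs, and do not yet fix the budget at one section. First stain a section from each injured muscle on ordinary glass and measure the area the software accepts. Where it comfortably exceeds half, use one membrane section. Where it falls short, pool enough sections to reach the target, and describe the comparison as one of IgG-excluding fibres.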